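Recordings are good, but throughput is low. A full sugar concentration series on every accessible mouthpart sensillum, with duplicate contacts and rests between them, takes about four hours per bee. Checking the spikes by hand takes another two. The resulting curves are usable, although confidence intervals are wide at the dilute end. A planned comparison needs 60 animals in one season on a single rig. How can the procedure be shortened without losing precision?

Record fewer sensilla per bee. The animal is your unit of replication, so beyond a handful of hairs, extra recordings usually add little precision. I would use three to six identified sensilla of one type, at the same positions in every bee.

Choose positions that fire least to water. Water spikes can pass for sugar spikes at the dilute end, and sugars can suppress them, so subtracting the control may overcorrect. On the bumblebee galea, use the three A-type hairs nearest the tip, which tend to be quieter than the next three. Check your existing controls first, since the pattern may differ in your bees.

Run a control and five ascending concentrations, with three at the dilute end, one near the midpoint and one near saturation. Keep duplicates only for the control and dilute steps, where you need the precision. Apply each concentration to every hair in turn, so each rests while you record the others. With two-second contacts and about three minutes between visits, five hairs should take roughly an hour, plus mounting. Repeat a middle concentration at the end to check for adaptation, and lengthen the rests if it has fallen.

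Automate counting in a fixed window, such as 0.1 to 1.1 seconds, and validate it against your hand-checked files. Then review only flagged traces and a random 10%, blind to group.

Before committing, subsample your existing data to this design and compare the confidence intervals, using a mixed model with hairs nested within bees. If variation among hairs dominates, keep more of the quiet hairs and drop a concentration instead. Mounting the next bee during rests should make three a day realistic, or about 20 recording days, with comparison groups balanced across days.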